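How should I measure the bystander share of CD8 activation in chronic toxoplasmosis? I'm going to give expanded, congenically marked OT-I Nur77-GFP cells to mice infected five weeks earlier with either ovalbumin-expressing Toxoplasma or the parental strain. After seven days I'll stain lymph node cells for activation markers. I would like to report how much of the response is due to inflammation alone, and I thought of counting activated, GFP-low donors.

Calling GFP-low cells bystanders assumes that GFP reveals recognition. In one chronic Toxoplasma model it does not, for expanded cells on day seven. GFP is similar in both infections, yet about half the donors fully dilute a division dye with antigen, against about a tenth without.

Label your cells with CellTrace Violet before transfer. Compare each node type with its counterpart in parental-infected mice, since inguinal nodes show about as much dilution as brain-draining ones. Report parental dilution as the antigen-independent background, which includes any bystander division, and attribute a clear excess to ovalbumin recognition somewhere in the host.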